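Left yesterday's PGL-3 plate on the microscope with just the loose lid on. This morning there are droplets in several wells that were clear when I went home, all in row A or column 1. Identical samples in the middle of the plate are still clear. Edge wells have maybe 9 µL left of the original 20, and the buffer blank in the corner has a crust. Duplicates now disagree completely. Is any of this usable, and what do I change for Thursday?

The edge wells evaporated, so I can't use their overnight results. Going from 20 to 9 µL concentrated protein, salt and everything else about 2.2-fold, and the crusted blank confirms the drying. That also explains the duplicates. I can't rescue a saturation concentration by correcting for volume, because salt and protein rose together.

Yesterday's images, taken soon after setup, are still usable. The middle wells count as clear overnight only if they've kept their volume, so I'll image them first, then check with a pipette and accept those within about 10% of 20 µL. I'll exclude the whole perimeter from this morning's data, whether or not it has droplets. At most, those droplets hint that a higher PGL-3 concentration is worth testing.

For Thursday, I'll keep samples out of the outer two rows and columns, fill the surrounding wells with water, and press on an optical adhesive seal straight after mixing. I'll use 30 to 40 µL if protein allows, and scatter duplicates so position can't masquerade as an effect. Plate and buffers should be at imaging temperature beforehand, since PGL-3 condensation is temperature sensitive. I'll take the main reading at a fixed time, around 30 to 60 minutes, and include 1.5 and 2 times the protein concentration at normal salt to follow up the hint.

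If I need an overnight point, the sealed plate goes in a closed box with wet tissue at the same temperature, away from the microscope's heat and airflow. For a time course on the stage, I'll use a humidified chamber and switch the illumination off between frames.

Before then, I'll leave a sealed plate of buffer on the stage overnight and check the volumes in the positions I plan to use. If it still loses more than about 5%, I'll switch to a heat seal, or incubate in capped low-binding tubes and transfer just before imaging.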